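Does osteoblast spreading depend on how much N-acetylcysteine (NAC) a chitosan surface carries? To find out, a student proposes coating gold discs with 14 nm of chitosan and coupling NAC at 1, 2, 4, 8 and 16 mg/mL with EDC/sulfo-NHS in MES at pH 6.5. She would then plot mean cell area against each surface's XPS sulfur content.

Begin with what contributes to her horizontal axis:

Total sulfur ≈ free thiol (164–165 eV) + gold-bound sulfur (162 eV) + MES residue (near 168 eV).

Only the first term represents the loading she wants. At 16 mg/mL, the second supplies about half the total and the film is thinned, so cell area could be responding to damage. It follows that a 162 eV peak must disqualify a disc.

Next, chitosan attenuates electrons from the gold beneath it. Less covering means more gold signal, so a clear rise above the low-NAC trace also disqualifies a disc.

At 8 mg/mL, however, thinning comes without that peak or a sulfur surge. She therefore needs ellipsometry:

Sample thickness − buffer-only thickness = material added − extra material lost.

A negative difference means rejection. A positive one could still contain some loss, because EDC/sulfo-NHS contributes around 3 nm, so she also needs a reagent-only disc.

She should build her series from 0, 1, 2 and 4 mg/mL, apply these tests, and plot spreading against free thiol on the passing discs.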